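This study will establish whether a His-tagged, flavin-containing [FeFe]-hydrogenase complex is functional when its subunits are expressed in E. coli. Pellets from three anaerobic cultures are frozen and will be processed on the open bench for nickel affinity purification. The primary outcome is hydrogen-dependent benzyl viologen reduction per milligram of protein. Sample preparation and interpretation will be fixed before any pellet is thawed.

We will sonicate the cells on ice in nitrogen-saturated buffer containing 1 mM dithiothreitol and 2 mM flavin mononucleotide, flushing samples with argon. These gas precautions can preserve activity without a glovebox. Detergent cocktails seem safer but can yield purifiable complex with tens of times less activity, so recovery alone will not count as success. Because the evidence is narrow and does not separate lysis from additives, we will adopt both together and assay extract and eluate. After confirming resin compatibility, we will also compare buffers with and without fresh dithionite, which reportedly stabilizes some hydrogenases.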